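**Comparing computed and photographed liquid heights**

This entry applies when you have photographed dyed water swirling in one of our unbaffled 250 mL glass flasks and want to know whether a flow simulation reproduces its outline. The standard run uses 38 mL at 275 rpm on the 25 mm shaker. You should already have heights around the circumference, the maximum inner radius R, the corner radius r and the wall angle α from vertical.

1. Draw the base arc through 90° + α. Stopping at 90° leaves a kink that can lower crest and tail by up to about 15 mm, despite barely moving the wall.
2. Attach the cone at height r(1 + sin α) and radius R − r(1 − cos α), because the slopes match there.
3. Check every run for a low tail with a shoulder at junction height, because the error's size across conditions is uncertain.
4. If you find one, repair the junction first. Contact angle, surface tension and water-film resolution change little.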